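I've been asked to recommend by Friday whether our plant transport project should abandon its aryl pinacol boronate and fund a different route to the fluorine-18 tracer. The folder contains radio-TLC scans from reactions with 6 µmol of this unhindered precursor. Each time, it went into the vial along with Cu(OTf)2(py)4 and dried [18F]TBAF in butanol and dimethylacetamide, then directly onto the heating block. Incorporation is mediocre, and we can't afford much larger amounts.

Ordinarily I'd price a higher loading and reject the route, but that assumes these scans show its best performance. Mixing everything at once may be losing half the conversion.

First I'll stir the dried fluoride in n-butanol with just the copper solution for five minutes at room temperature. Then I'll add the same 6 µmol of boronate and heat at 110 °C for 10–15 minutes. Copper may need to bind fluoride first, though that's unproven. With so little supporting evidence, I want replicates of both orders before recommending that we spend money on another route.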